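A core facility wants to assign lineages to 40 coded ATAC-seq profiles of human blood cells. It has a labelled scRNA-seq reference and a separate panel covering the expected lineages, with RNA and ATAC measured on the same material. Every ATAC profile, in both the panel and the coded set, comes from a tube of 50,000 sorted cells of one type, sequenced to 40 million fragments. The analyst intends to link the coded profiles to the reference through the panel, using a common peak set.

**1. Start by checking how much signal each profile holds. What do you find?**

Each pools 50,000 cells and tens of millions of fragments, so an open peak will typically contain dozens of counts or more. This applies to both the paired panel and the unknowns. Individual peaks are well measured.

**2. When would collapsing peaks into gene activity help, and does that apply?**

It can help when labels pass through a paired bridge to single ATAC cells. Most peaks then go unobserved in each cell, and summing over genes seems to suppress enough noise to justify sacrificing distal sites. These libraries have already overcome sparsity by pooling cells. Collapsing them would discard informative enhancers for little benefit.

**3. How should the analyst continue?**

The analyst should use peaks as intended. Count both sets over the same intervals, normalize them alike and select variable peaks. Score the panel's RNA against the reference, fit a regularized regression from panel peaks to those scores, and give each coded profile its top predicted lineage. Confirm performance by leaving out panel donors.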